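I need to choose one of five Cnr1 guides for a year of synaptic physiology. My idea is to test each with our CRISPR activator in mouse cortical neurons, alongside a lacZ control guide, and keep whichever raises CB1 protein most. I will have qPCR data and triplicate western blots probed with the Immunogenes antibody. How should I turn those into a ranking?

Your ranking depends on which band you score. Activation leaves the heavy 33 kDa signal without a clear change, so scoring it could make all five guides look useless. It is the weaker 45 kDa signal that increases, typically two- to fivefold. Pooling them also squeezes your candidates together, because tripling a band that holds a fifth of the signal lifts the total only 1.4-fold.

Not every lab gets the same result, so check with a guide that raises mRNA. Run its lysate and the lacZ lysate in twofold dilutions, and choose loads and exposures that keep each band linear.

For every guide, calculate (band intensity ÷ loading control) ÷ (mean of that ratio in lacZ lanes). Do this once for 45 kDa and once for 33 kDa, and tabulate both.

If no band responds, repeat with another antibody before discarding any guide. If the upper band responds, rank on it, confirm the leader with the Cayman CB1 antibody, and take that guide into your recordings.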